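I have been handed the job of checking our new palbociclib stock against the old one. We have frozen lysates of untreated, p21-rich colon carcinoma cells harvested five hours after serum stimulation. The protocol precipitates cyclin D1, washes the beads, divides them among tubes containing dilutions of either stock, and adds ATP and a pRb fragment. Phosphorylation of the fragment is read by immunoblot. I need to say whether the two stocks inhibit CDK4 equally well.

A washed immunoprecipitate reports what the recovered kinase can do under the conditions in the reaction tube. So I need to ask where and when the kinase meets the drug.

If living cells had received palbociclib, I could not judge it this way. Washing should remove the reversible inhibitor, and treatment apparently leaves active CDK4 free of p21. Cyclin D1 precipitates can then keep their activity and T172 phosphorylation while both fall in p21 precipitates. That job would need cellular phospho-pRb and both pull-downs.

My cells never saw the drug, though. It goes in after the last wash and stays throughout the reaction, and every tube starts with the same complexes. Inhibition should therefore appear directly as less substrate phosphorylation, and I can follow the protocol as written.

1. I will pool the washed beads and keep them suspended while dispensing equal portions.
2. I will prepare matching dilution series of both stocks in replicate, with the same final solvent concentration everywhere. I will include vehicle tubes and a control-antibody precipitate for background.
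3. I will use the same preincubation time and ATP concentration throughout, since palbociclib competes with ATP.
4. I will stop the reactions while product is still accumulating linearly, then blot for phosphorylated fragment without saturating the signal. A CDK4 blot will confirm equal bead portions.
5. I will calculate percent activity as 100 × (signal with drug − background) / (signal with vehicle − background).
6. I will fit both curves and compare their half-maximal inhibitory concentrations against the variation between independent repeats.

If the curves agree, the stocks perform alike in this assay. If the new one is consistently weaker, I will check its concentration and solubility. A p21 pull-down would add nothing to this comparison.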